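The antibody MEM154 is meant to tell two variants of an immune receptor apart, by staining only the V form strongly. It does so on donor cells. Engineered lines carrying V can stain faintly and be assigned the other variant, probably because they display much less receptor.

I also read about counting tumour cells in blood by their cytokeratin. Antibodies with the dye directly attached find cells rich in this protein but miss most that have little, until a secondary antibody amplifies the signal. In both cases, a test suited to generous signals turns "less" into "none".

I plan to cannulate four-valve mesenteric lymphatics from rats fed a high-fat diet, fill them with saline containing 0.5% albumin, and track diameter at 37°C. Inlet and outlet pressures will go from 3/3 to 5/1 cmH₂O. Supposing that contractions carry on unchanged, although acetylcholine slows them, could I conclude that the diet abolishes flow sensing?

I would be letting one fixed input decide whether an ability exists, and anything short of its threshold looks just like something incapable. My gradient corresponds to the stain, and my long vessel to the dim cell. Length adds resistance, probably leaving too little shear to release much nitric oxide. Acetylcholine, like the donor cells, succeeds without showing that my actual test is strong enough. I could blame the diet for nothing.

Even healthy segments with three or four valves rarely respond to gradients up to 4 cmH₂O in this saline, whereas most two-valve segments do. I will compare two-valve segments from both high-fat and normally fed rats. If I need the length, 1 mM luminal L-arginine reveals inhibition in most healthy vessels, though I must call that response enhanced. Since arginine often overcomes 100 µM L-NAME, I will block nitric oxide synthesis only in separate, unsupplemented vessels.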